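Hot thiolate is used to strip methyl groups from sulfur. When two methylthio groups flank the bond joining two benzene rings, however, it can expel one sulfur and close a new ring, possibly because that ring is aromatic.

Similarly, hydrogenation in hydrochloric acid, meant only to reduce a nitro group, can also chlorinate a morphine-like phenol. The mechanism is unknown, but changing to acetic acid removes the chlorine source. In both cases, a routine step does unrequested chemistry on a susceptible molecule.

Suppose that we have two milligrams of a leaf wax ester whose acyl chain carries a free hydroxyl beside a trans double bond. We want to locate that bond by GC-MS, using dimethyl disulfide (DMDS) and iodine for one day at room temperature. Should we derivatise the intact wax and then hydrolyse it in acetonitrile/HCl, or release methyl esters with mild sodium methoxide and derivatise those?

The first route exposes a freshly made derivative to another reactive step, which may alter more than its target. Acid, like the thiolate, is meant simply to remove a group, but could erase the evidence and make one chain resemble several.

Simple allylic fatty alcohols give roughly 60% normal bis(methylthio) adduct. Acetonitrile/HCl destroys it, leaving mostly two isomeric allylic mono(methylthio) alkenes, which locate only the three-carbon unit. The wax should be suspected of doing likewise. Acetylating beforehand is no protection, since allylic acetates give mainly those thioethers directly, with tris(methylthio) products minor even after four days.

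Choose the second route, keeping the hydroxyl free during addition and avoiding acid afterwards. First process a known allylic hydroxy ester, which should give mainly an adduct 94 mass units above its methyl ester.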